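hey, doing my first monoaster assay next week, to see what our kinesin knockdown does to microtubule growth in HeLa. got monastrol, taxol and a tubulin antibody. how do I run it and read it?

Seed HeLa on coverslips and knock down for 48 hours, aiming for 60 to 70% confluence. Run control and kinesin siRNA, each with DMSO or taxol for the last 24 hours. Try 0.2, 0.5 and 2 nM, freshly diluted from DMSO, and use the highest dose that leaves controls dividing normally. Add 100 µM monastrol for the final four hours.

Fix in methanol at −20 °C for ten minutes, pipetting gently because mitotic cells detach easily. Block in 3% BSA and stain for tubulin and DNA, adding pericentrin to mark the pole if you can borrow some.

Take z-stacks and score about 100 monoasters per condition, blind, in three experiments. Symmetric ones have a central pole within a chromosome ring, while asymmetric ones have a displaced pole and chromosomes fanned to one side. Exclude side-on asters, which can look falsely lopsided, and confirm knockdown by blot.

More asymmetry that taxol reverses implicates your kinesin in spindle microtubule dynamics, but leaves the direction open. It's consistent with faster growth, but losing an assembly promoter can look the same. That may not hold in every system, so check any hit by chilling cells on ice for an hour, rewarming and fixing a time course from zero. Slower spindle regrowth than in controls suggests that it supports assembly. Kinesins can also alter microtubule stability, length or chromosome positioning. To measure growth itself, image EB3-GFP comets in live monastrol-treated cells every one to two seconds at 37 °C, in about 20 cells per condition. Do that before claiming a change in speed, and confirm with a second siRNA.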